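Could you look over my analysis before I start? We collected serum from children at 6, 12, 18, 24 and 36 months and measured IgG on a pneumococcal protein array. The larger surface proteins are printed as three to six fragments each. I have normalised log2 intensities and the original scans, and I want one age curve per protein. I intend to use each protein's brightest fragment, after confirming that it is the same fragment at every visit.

That confirmation would pass in the very case that should worry you. An immunodominant fragment can already be at a biological plateau, or the scanner's limit, at six months. It wins every visit, and your curve stays flat while antibodies to the other regions develop.

1. For each child and protein, calculate Pearson correlations across visits between all fragment pairs. Average over pairs and children, since five visits give noisy estimates.
2. Flag strongly bound proteins that correlate no better than proteins near background.
3. Plot their fragments against age, and inspect the raw scans for saturation.
4. If a high, flat fragment sits above changing ones, score proteins by the mean of all their fragments' log2 signals. Use identical fragments throughout and include the bright one, which may carry the strongest real response.
5. Compare the mean, maximum and fragment curves. Where the mean still looks flat, also report the dominant region and the remainder separately.

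Evidence for this masking is limited, so let your plots decide. With parallel fragments, or one unsaturated responder, your maximum is fine.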